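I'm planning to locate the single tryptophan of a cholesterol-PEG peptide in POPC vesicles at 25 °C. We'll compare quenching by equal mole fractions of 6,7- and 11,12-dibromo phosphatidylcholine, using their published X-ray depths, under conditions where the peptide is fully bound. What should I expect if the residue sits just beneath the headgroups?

You are inferring position from labels carried on flexible chains, which misleads when a label spends much of its time away from its supposed depth. That is probably why 16-doxyl-stearic acid can quench a surface tryptophan and make it seem buried: its somewhat polar label can loop up to the interface.

Such a reversal needs a deep label that readily visits the surface. Your bromines are nonpolar, so they have no comparable attraction to the interface, and their depths in bilayers come from diffraction. They fluctuate about those positions, but the shallow pair remains shallower on average.

Expect the 6,7 lipid to quench more strongly than the 11,12 lipid. Go ahead with the ordinary comparison, keeping peptide and total lipid concentrations equal. Subtract vesicle blanks, express each intensity relative to unbrominated vesicles, and read stronger 6,7 quenching as a shallow location.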